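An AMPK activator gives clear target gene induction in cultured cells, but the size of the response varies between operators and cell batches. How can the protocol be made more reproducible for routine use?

Start by fixing cell density and feeding history. Glucose depletion, crowding and handling all alter basal AMPK activity, so variable fold induction often comes from a moving vehicle baseline.

I would write these into the protocol, in order of priority:

- Seed by cell count to reach about 70% confluence at treatment. Work from one mycoplasma-tested frozen bank, allow two passages after thawing, and replace cultures after about ten more.
- Give fresh, warm medium at a fixed time, such as two hours before dosing. Specify glucose concentration and volume, and reserve one serum lot, since serum affects both signalling and free drug concentration.
- Use single-use activator aliquots and add a 10-fold working solution, if solubility allows, to avoid pipetting tiny volumes. Match DMSO across wells at 0.1% or less.
- Run one dose response and time course, sampling at 4, 8 and 24 hours. Choose the lowest dose giving a near-maximal response and a time when induction is stable, so small errors matter less.
- Handle one plate at a time and lyse directly in the wells. Use equal RNA input and two or three reference genes shown to be unaffected by treatment.

To find the main source quickly, have two operators each treat two cell batches side by side, with triplicate wells and shared reagents. Have one person process all the RNA, and repeat on three days. Differences that follow the operator point to handling, while those that follow the batch point to culture history. Compare vehicle and treated ΔCt values separately to see which is moving.

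If variation persists, blot parallel wells for phospho-ACC Ser79 at one hour. Variable phosphorylation suggests dosing or cell state, whereas consistent phosphorylation points to downstream transcription or the qPCR. If you use metformin or AICAR, consider MK-8722, which depends less on transport and metabolism. Aim for about 1 µM or less, since higher doses can impair mitochondria and add energy stress to the response.

For routine runs, include a reference activator and a shared cDNA calibrator, and set acceptance limits from your first ten or so runs.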